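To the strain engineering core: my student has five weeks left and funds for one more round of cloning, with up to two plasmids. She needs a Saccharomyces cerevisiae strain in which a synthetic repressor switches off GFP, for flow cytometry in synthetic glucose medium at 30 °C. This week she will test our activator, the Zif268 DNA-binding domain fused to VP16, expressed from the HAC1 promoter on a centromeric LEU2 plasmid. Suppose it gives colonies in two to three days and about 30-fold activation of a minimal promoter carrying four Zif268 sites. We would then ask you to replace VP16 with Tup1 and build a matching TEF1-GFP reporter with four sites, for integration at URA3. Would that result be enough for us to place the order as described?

That result would tell me that the HAC1 promoter makes enough protein, that it reaches the nucleus, and that it binds your sites. I wouldn't worry about HAC1's translational block, which needs the intron, or about plasmid loss, which under leucine selection should leave only a small bright population. The question is what changes once the protein carries Tup1.

Some of it will join the native Tup1 and Cyc8 complex, which is how we want it to work, and at modest expression I doubt it would seriously drain that pool. But it then meets the whole genome as well as your reporter. Zif268 recognises only nine base pairs and tolerates mismatches, so it will have other places to bind. VP16 at those places may raise a few transcripts harmlessly, whereas Tup1 could turn down something the cell needs. Healthy activator colonies therefore don't establish that the repressor is tolerated. Toxicity is only a risk, but with constitutive expression it could mean no transformants, or selection for broken constructs, with no cloning round left.

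The protein that does reach the reporter faces a harder job, too. Occasional binding can raise a nearly silent promoter 30-fold, while shutting down TEF1 requires high occupancy at well-placed sites. Stronger expression might help, but would also increase stray binding. GFP persistence is less troubling, since growth dilutes it.

Since she needs a working repressor and not Zif268 specifically, I would give up the tested domain for TetR. Its 19-base-pair operator is far more selective, it works well with Tup1 in yeast, and doxycycline releases it, providing the unrepressed control in the same strain.

So no, I wouldn't order it as described. Order nuclear-targeted TetR-Tup1 on the same LEU2 backbone, and TEF1-GFP for URA3 with four tet operators, two upstream and two near the core promoter, sparing the activator sites. I'm fairly confident this is the safer use of her last round, though less sure that repression will be complete.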